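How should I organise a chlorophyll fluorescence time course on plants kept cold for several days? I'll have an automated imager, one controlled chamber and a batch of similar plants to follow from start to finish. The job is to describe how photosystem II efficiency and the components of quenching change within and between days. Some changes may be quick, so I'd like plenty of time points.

Each time point costs the plant a saturating pulse, and sometimes a spell of darkness and a second pulse. My schedule is therefore a possible stress, and choosing it from kinetics alone risks blaming the cold for my own interference.

In chilled Arabidopsis, measuring more than once an hour is reported to be substantially inhibitory. The evidence is preliminary, the cause unknown, and its reach to other species or pulse settings open. I can't count on seeing it in the curves, so I need a direct comparison.

First I'll reserve matched plants that share the cold and light but escape daytime pulses and dark spells. They belong in this very run, because even one chamber gives different ΦPSII and Fv/Fm on different occasions.

Next I'll bring up the light gradually. For Arabidopsis grown at 100 µmol photons m⁻² s⁻¹, steps to 500 and then 800 work. After 24 hours there at 21 °C, I'll record a warm baseline day and then cool.

All plants get daily predawn Fo and Fm readings, for Fv/Fm = (Fm − Fo)/Fm. The time-course plants also get hourly F′ and Fm′ in the light, for ΦPSII = (Fm′ − F′)/Fm′ and NPQ = Fm/Fm′ − 1.

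To split the quenching, I'll follow each daytime reading with two minutes of darkness and a pulse for Fm″. The fast part is Fm/Fm′ − Fm/Fm″ and the slow part is Fm/Fm″ − 1. I won't stretch that darkness, since two minutes reportedly captures most fast relaxation and longer spells are said to cause stress responses themselves.

Finally I'll compare both groups on predawn Fv/Fm, closing ΦPSII and growth, because hourly isn't established as harmless. A deficit in the time-course plants would send me to try a longer interval and retest. I'll start hourly, and add time points only when the denser schedule shows no penalty in that comparison.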